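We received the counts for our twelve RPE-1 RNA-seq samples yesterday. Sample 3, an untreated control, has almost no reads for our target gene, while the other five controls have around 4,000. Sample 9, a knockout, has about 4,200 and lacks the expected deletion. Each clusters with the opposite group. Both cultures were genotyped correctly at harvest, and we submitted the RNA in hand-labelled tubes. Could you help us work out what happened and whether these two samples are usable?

Samples 3 and 9 were almost certainly swapped, most likely during tube labelling or at the facility. Each has the other's expression profile, and the cultures were correct at harvest. Both should be usable once you've confirmed their identities.

The quickest check is to open the alignments in IGV beside a good control and knockout. You already know that 9 lacks the deletion, so look for it in whatever reads sample 3 has at the locus. Also check for mixing: 3 should have no appreciable wild-type reads across the deleted region, and 9 no deletion junction reads. Ordinary SNP matching is unlikely to help, since all the samples are RPE-1.

Ask the facility to compare your submission sheet with its plate positions and index assignments, and inspect the original tubes. If sample 3 has too few reads to genotype, run RT-PCR across the deletion on leftover RNA. Reversed genotypes in the submitted tubes put the error at your end, while correct ones point downstream.

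If the genotypes confirm a clean swap, correct the metadata, leave the raw files untouched and record the change in your methods. Run the analysis with and without the pair to show that the conclusions hold. If you find mixing or can't establish identity, drop both, since five per group is still a good experiment.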